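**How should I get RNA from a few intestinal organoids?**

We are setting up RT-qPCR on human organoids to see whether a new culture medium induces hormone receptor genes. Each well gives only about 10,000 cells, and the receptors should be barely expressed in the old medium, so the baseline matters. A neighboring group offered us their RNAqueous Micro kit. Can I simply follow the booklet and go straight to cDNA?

**Best answer**

I wouldn't go straight on. Any genomic DNA your primers can amplify will raise that baseline and shrink the apparent induction. The kit's own DNase step can fall short, and repeating a digest is no sure cure. For so few cells, my first choice is RNeasy Plus Micro, where the gDNA Eliminator column ordinarily leaves very little DNA.

That advice is extrapolated from a small amount of fish work, so verify it on spare wells. Take 2 ng of extracted RNA, leave out the reverse transcription, and run two qPCR assays. One should detect a reference gene in genomic DNA, and the other a high-copy repeat such as Alu. Alu will pick up amounts too small for the gene assay. Compare both with no-template controls, because stray human DNA in reagents often gives some Alu background.

If Alu is only slightly above background and the gene is negative, you can proceed. If the gene amplifies, treat with a heat-labile double-strand-specific DNase and rerun both. Budget for that treatment if you accept the free kit.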